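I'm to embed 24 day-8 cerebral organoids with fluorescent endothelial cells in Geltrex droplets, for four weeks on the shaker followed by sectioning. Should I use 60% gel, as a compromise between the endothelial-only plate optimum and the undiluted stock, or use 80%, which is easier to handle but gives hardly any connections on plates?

My only objection to the second option comes from an isolated test, and abilities can vanish when their usual trigger is missing. Dormant darkling beetles seem flightless when tossed, yet fly from a wet tile, probably to escape the damp. My plate evidence has no organoid to draw out networks, and no shaking to expose weak gel. Compromising with it would leave me too dilute and cost me droplets.

The gel is really just temporary transport. As it degrades, the cells reach the organoid and connect on its surface, so failure alone doesn't disqualify 80%, while 60% breaks easily. I'll start with 20 µL of Geltrex plus 50,000 cells in 5 µL, and judge ingrowth in the sections.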